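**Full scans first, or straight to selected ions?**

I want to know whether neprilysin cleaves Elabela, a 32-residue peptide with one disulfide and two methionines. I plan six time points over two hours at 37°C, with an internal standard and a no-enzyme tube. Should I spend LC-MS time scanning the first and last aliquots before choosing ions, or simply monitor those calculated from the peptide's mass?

**Best answer**

Your second option uses a very selective signal to measure a broad category, everything uncut. Whenever members of a category can lose the feature being detected, a change of form gets recorded as a change in number. In mixed brain cultures, for example, the stain IB4 shows round microglia well but can miss branched ones, so cells that merely round up seem to have multiplied.

Your detected feature is mass, and a methionine gains 16 Da on oxidation with the chain still whole. Close to half of Elabela can be oxidized after two hours with neprilysin. You could end up fitting a convincing half-life to a peptide that was never cut.

So scan first, over m/z 300–1200, and count oxidized full-length peptide as uncleaved. At charge 6, look near 659.5, 662.1 and 664.8 for zero, one and two added oxygens. Monitor every form you find in every aliquot, integrating each at its own retention time. Add the areas, divide by the internal standard, and compare with time zero. Don't use the no-enzyme tube as a correction, because the oxidation may depend on the enzyme preparation.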